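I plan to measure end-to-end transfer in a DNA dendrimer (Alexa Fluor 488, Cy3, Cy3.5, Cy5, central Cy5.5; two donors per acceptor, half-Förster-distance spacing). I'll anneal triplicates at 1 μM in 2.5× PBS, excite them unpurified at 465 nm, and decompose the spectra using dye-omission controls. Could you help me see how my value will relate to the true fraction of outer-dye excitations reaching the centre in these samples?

End-to-end efficiency compares the number of excitations delivered to Cy5.5 with the number created in Alexa Fluor 488. Light at 465 nm also excites the inner dyes a little, especially Cy3, and the construct lacking Alexa Fluor 488 lets you subtract that contribution. You then divide the remaining Cy5.5 emission by its quantum yield, and compare it with the emission of the Alexa-only construct divided by its own quantum yield. As usual, this calls for detector-corrected spectra, yields for the DNA-bound dyes, and a short optical path or dilution to keep the absorbance low.

Cy5 deserves a thought because it is the last relay, and it can be quenched or form dark dimers on DNA. Would that separate your value from the truth? An excitation lost at Cy5 really does fail to reach the centre, so the true fraction and the sensitised Cy5.5 emission fall together. Cy5's quantum yield does not enter the calculation. To bias the result, the problem would have to alter the Cy5.5 yield or the donor reference, and a lossy relay does not in itself do either. Poor Cy5 performance could explain why the efficiency is low, but the low value would still be correct for these samples.

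The same reasoning applies to leaving the assemblies unpurified. Outer dyes on incomplete structures or free strands absorb light and deliver little of it, so they count in both your measurement and the true sample average. That average may be well below the ideal prediction, even though half-Förster-distance spacing implies about 98% transfer for a single isolated step.

Your value should therefore be a good estimate of the true fraction of outer-dye excitations reaching the centre, averaged over the samples as prepared. Its absolute accuracy will be set mainly by the two quantum yields and the spectral fit, roughly 10 to 20% in relative terms.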